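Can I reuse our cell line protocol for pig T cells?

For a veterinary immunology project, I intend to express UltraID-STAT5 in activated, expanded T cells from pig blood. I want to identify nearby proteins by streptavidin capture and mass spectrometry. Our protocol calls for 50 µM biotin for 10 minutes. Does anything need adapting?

Best answer: Be ready to use 500 µM for 16 hours. That works with ZFP36L1 in expanded human T cells, where your pulse produces no clear labeling. Whether this carries over to pigs and STAT5 needs checking.

Confirm expression, then blot cells given 50 or 500 µM for 10 minutes, 2 hours or 16 hours, at matched activation. Include UltraID-GFP and a cell line expressing your fusion, pulsed as usual. Adopt the lowest, shortest treatment that preserves viability and gives streptavidin signal clearly above untransduced and solvent-only transduced cells.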